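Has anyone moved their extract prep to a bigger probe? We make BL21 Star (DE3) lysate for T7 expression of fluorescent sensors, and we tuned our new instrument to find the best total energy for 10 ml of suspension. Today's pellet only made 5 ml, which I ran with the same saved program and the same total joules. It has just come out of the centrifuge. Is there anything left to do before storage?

Most people would freeze it now, since BL21 Star normally needs no run-off incubation. However, the same joules in half the volume doubled your calibrated dose. That much sonication lowers activity, and run-off then helps despite the strain's reputation.

Keep the supernatant at 37°C for sixty minutes, centrifuge it again, and flash-freeze the cleared liquid. Recovery may be partial and is not established for your probe, so test sensor yield against an unwarmed sample. In future, match joules per milliliter to your optimum before choosing to omit the incubation.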